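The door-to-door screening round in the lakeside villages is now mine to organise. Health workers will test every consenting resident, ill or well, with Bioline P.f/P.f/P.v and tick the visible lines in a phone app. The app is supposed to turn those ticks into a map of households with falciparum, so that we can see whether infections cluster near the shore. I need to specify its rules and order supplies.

I can't let the app turn a solitary falciparum pLDH tick into a falciparum dot. Malariae and ovale sometimes give that very result on these cassettes. It hasn't been established in household screening, and one lab's findings don't always match another's, so I'll try our lots on blood already typed by PCR.

That tick will instead prompt "treat now to cover falciparum, collect a blood spot, species unresolved". I'm ordering filter paper and four-species PCR, and those residents will stay grey on the map until their results arrive.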